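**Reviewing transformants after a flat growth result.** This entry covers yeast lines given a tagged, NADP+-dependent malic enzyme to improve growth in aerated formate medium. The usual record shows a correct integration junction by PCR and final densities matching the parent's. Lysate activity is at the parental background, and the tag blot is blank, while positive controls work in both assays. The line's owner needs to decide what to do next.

Repair expression before doing further growth experiments. An active NADPH-producing enzyme can sometimes obscure its value by increasing oxidative stress, which warrants comparing both strains with and without antioxidant. These lines have neither detectable protein nor added activity, so there is no extra NADPH supply to impose that cost.

1. Sequence the entire cassette, because junction PCR can miss a frameshift or damaged promoter.
2. Measure the transcript in formate medium, because a promoter that works on glucose may be quiet here.
3. If transcript is present, review the start context, codon usage and protein stability, because the failure probably lies after transcription.
4. Rebuild as needed and assay three independent clones, because growth tests the design only once the enzyme works.
5. Repeat the normal comparison with the parent over several passages, so that stored carbon does not distort it.

Record the present result as an expression failure. Antioxidant testing becomes relevant only if a repaired, active line still gains nothing. Even then, experience varies among laboratories, so measure that line's reactive oxygen species before blaming them.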